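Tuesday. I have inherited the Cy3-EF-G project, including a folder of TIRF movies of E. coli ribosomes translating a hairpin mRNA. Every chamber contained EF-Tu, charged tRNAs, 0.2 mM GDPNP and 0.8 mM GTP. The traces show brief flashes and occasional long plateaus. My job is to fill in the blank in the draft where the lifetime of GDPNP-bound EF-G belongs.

I could fit the plateaus today, but would that number belong to the complex or to this buffer? If EF-G stays put while trading GDPNP for GTP, then GTP is ending my stalls, and an analog-rich mix could lengthen them severalfold. That swap has only been inferred, and one mixture cannot test it.

I need 0.1, 0.2, 0.5 and 0.75 mM GDPNP, each made up to 1 mM with GTP, plus GTP alone. Each gets its own two-exponential maximum-likelihood fit, with the slow lifetime and slow fraction both free. Sharing the lifetime would erase the effect I am looking for.

Bleaching could hide it too. I will take five-minute movies, censor unfinished events, and aim for dye survival about ten times the longest expected dwell.

If only the fraction climbs, one lifetime is defensible. If the lifetime also climbs, and the plateaus have no dark gaps suggesting protein replacement, exchange is supported. That blank then becomes a table of lifetimes and their ratios.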